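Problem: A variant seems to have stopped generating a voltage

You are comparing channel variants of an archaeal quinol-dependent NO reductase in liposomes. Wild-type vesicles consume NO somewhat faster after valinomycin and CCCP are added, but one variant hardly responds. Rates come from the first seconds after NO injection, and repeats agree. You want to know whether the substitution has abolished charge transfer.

Suspect the additions first. Valinomycin can inhibit a quinol-dependent reductase directly, and losing roughly 30% of the activity makes a true 1.4-fold stimulation look like none. CCCP added later cannot rescue it. How widely this occurs is uncertain, so test both proteins.

1. Assay wild type and variant in detergent, where no gradient exists. Use solvent, valinomycin, CCCP and the combination, with your usual doses and donor. Calculate f = rate with ionophore / rate with solvent.

2. Take fresh liposomes and add only a protonophore whose f is near 1, starting with about 10 µM CCCP. Validate FCCP separately if you substitute it. Dividing an old stimulation ratio by f is only a rough repair, since compounds partition differently into micelles and membranes.

3. Run coupled and uncoupled samples separately until the NO is gone. Locate the activity optimum, often 5–10 µM, and take both slopes at that concentration. Their quotient, uncoupled over coupled, is the respiratory control ratio (RCR). Above about 20 µM, NO may inhibit mainly the uncoupled sample and shrink the ratio.

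4. Check that the donor is not creating the gradient. Compare menadione/dithiothreitol with phenazine methosulfate/ascorbate, and confirm that a non-electrogenic cytochrome c-dependent NO reductase shows no stimulation under matched conditions.

5. Co-reconstitute an aa3-type cytochrome c oxidase in each preparation, and divide the RCR for NO by the RCR for oxygen. An apparent defect may disappear once leaky batches are accounted for. This reports batch quality only, since the two enzymes mostly occupy different vesicles.

A reproducible RCR around 2 that survives these checks supports electrogenicity, without demonstrating pumping or a proton pathway. A value still near 1 is consistent with electroneutrality, but the variant could instead be limited by a step that ignores the gradient. Measure membrane potential directly to distinguish the two.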